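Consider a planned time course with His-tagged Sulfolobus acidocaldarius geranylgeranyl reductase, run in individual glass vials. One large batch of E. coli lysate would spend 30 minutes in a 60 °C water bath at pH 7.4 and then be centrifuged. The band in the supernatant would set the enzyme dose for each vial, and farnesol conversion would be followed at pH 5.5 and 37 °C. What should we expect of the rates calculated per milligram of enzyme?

Start with what each measurement counts. The gel gives E, the enzyme dissolved at pH 7.4. Let f be the fraction still dissolved under assay conditions, and let k be its specific activity. The dissolved enzyme then contributes a rate v = k × f × E, so v/E = k × f, apart from any activity in the solid.

Reporting v/E as k therefore assumes that f is 1. The gel cannot establish this, because it samples the mixture before the pH and salt change.

Heat-enriched preparations of this reductase can largely precipitate at pH 5.5, and glass vials remove none of that risk. The evidence is a passing observation. Heat damage and precipitating host material are both possible explanations, and host material might form much of the solid. We therefore cannot assign f a value or correct the rates. Spinning an acidified aliquot and running both fractions on a gel would show where the enzyme goes.

Unheated metal-affinity purification gives active reductase with no detectable precipitation at pH 5.5, so f can be taken as about 1. Bind filtered lysate to cobalt resin, wash, elute with EDTA at pH 7.4, and dose the vials from that eluate.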